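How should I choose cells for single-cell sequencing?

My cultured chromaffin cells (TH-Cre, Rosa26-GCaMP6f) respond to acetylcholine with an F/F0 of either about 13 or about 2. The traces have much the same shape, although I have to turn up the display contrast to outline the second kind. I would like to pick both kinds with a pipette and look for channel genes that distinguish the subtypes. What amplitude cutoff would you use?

Having to raise the contrast is the clue: your small responders are barely fluorescent, yet their time course is normal. An amplitude cutoff could simply sort them by GCaMP expression, which can be uneven with TH-Cre even at Rosa26.

The measured ratio is 1 + (R − 1) × G/(G + A), where R is the true fold change, G is resting GCaMP fluorescence and A is autofluorescence. If GCaMP supplies a twelfth of the baseline, a true 13 reads as 2.

Before picking anything, plot amplitude against background-subtracted F0 at fixed settings, and compare rise times, half-widths, noise and bleaching. If the small responders are dim and noisy with normal kinetics, label them "low basal GCaMP fluorescence" and keep them separate. This explanation is plausible but unproven, so stain for GFP and tyrosine hydroxylase and measure A in reporter-negative cells.

Sequence by response class only if a difference survives among comparably bright cells. For fresh cultures, consider Sox10-Cre, which labels chromaffin cells more uniformly. It also marks glia, so verify what you pick.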